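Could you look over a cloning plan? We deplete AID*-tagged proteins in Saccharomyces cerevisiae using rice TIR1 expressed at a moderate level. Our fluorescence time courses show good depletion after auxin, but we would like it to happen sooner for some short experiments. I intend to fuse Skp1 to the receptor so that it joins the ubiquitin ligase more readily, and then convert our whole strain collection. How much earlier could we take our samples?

Keep plain TIR1, because you would probably have to sample later. Despite the assembly argument and its success in fission yeast, the Skp1 fusion can slow degradation in budding yeast. Nuclear clearance may stretch from tens of minutes to a couple of hours. What the fusion offers is baseline preservation, since plain TIR1 can remove roughly a third of a target without auxin. The evidence is limited to reporters, so before converting anything, compare both receptors on one target, measuring uninduced signal and depletion speed against the same tagged strain lacking a receptor.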